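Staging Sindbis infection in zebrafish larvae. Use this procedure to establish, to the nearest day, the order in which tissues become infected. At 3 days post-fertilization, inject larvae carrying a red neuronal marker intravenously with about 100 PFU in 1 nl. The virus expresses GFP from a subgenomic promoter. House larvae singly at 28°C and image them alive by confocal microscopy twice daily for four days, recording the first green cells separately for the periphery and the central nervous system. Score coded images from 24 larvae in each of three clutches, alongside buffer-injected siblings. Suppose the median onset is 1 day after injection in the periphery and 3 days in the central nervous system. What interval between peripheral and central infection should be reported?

The first green cell appears some time after the virus arrives, because entry, RNA replication, subgenomic transcription and GFP maturation all have to happen first. Any delay shared by the two compartments drops out when you subtract, so the concern is whether neurons take longer to turn green than peripheral cells, which would make the brain seem to be reached later than it was.

To change an answer given to the nearest day, that extra lag would have to be about half a day, and to explain the whole gap it would have to be two days. Sindbis replicates readily in immature neurons, its subgenomic promoter is very strong, and GFP matures in roughly an hour or so. As a rough estimate, I would expect visible signal within 6 to 12 hours of infection at 28°C in either compartment, with a difference of a few hours between them. Your peripheral onset already shows that the entire process can fit within one day.

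Depth could also delay detection in the brain, since light scatters and pigment can obscure cells. However, these larvae are small and largely transparent, infected cells quickly become bright, and the red marker shows whether you can resolve neurons at each depth. Provided the stacks cover the brain and spinal cord, this should also cost only hours. Imaging twice daily adds up to about 12 hours to each onset, but it does so in both compartments and does not systematically widen the gap.

Report an interval of about 2 days, with the periphery infected first, at a median of 1 day after injection, and the central nervous system following at 3 days. Define onset as the first detectable GFP, and give the within-larva intervals and the fraction of larvae that developed central infection during the four days.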